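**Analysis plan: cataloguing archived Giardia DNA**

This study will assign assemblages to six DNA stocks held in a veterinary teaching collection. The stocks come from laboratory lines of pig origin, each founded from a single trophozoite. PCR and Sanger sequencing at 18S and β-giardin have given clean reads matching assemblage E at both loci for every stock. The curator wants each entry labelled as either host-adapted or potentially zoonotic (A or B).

Agreement between these loci can mislead when a sample may hold several assemblages, as faeces can, because both PCRs may favour the host-adapted member and leave B unseen. Here each line descends from one cell, so there is no co-infecting assemblage for the primers to pass over.

We will therefore align the reads to references, confirm the distinguishing positions and the negative controls, and catalogue all six stocks as host-adapted assemblage E. No further locus is needed. The labels will describe the lines themselves and make no claim about everything the source pigs carried.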